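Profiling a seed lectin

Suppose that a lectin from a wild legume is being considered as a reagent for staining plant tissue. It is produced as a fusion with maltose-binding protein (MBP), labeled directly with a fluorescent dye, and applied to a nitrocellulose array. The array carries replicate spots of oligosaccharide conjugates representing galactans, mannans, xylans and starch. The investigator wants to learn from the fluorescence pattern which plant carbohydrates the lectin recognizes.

An array reports binding by the whole fusion, and MBP has its own ligands among the starch fragments. Adding maltose is the obvious response, but filling the tag's binding site in solution does not guarantee blank spots. On epoxy slides probed with antibody-precomplexed fusions in PBS, 10 mM maltose, roughly 10,000 times its dissociation constant, still leaves signals on maltotriose and longer maltodextrins. Competition with maltotriose eliminates the visible tag signals in that system. For a directly labeled protein on nitrocellulose, the same competitor should be adopted as a simple precaution.

Begin by adding 10 mM maltotriose to the binding buffer. PBS at pH 7.4 with 0.1% BSA is a suitable base. Hold the labeled fusion in this buffer for 15 minutes on ice, and apply it to the blocked array. Include competitor in the subsequent washes, for which 1 mM maltotriose is one choice in the absence of an established optimum.

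In parallel, probe two arrays with MBP alone, labeled with the same dye and used at the same molarity. One receives maltotriose during binding and washing, and the other receives none. The untreated array should reveal the maltodextrin spots, while the treated array shows whether competition is complete on this surface. Any spot that survives must be excluded, unless the lectin is remade with another tag. A glycan is assigned to the lectin only when all its replicates are positive and the blocked tag gives no signal there.

Legume lectins call for one more step, because some recognize glucose and could themselves be inhibited by maltotriose. Probe a further array with labeled, MBP-free lectin and no competitor. If the starch fragments bind this preparation, add α-glucans to its profile and allow for starch staining in tissue. If they remain blank, choose staining targets from the hits in the maltotriose screen.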